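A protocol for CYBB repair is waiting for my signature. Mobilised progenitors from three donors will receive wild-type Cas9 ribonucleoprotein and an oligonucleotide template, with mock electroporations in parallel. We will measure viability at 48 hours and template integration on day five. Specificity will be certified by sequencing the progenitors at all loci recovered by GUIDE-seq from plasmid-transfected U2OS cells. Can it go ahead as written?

Viability and integration are assessed wholly in the cells that we care about. Specificity only seems to be, because its checklist is inherited from a model. An inspection shares the blind spots of whatever wrote its checklist, however carefully each item is examined.

Here those blind spots would be breaks too scarce to be tagged in U2OS, and sites that are edited more readily in progenitors, possibly through differences in chromatin, repair or delivery. Neither would ever get a primer pair, so I could end up certifying a guide with detectable off-target edits. I can't put odds on that from the little evidence available.

I will send it back for amendment. Negative results at all the cell-line hits can coexist with editing at predicted sites, so the certificate needs both sets. We should add every COSMID match with at most three mismatches in the 19 PAM-proximal bases, whatever its status in U2OS, and deep-sequence the full panel in treated and mock progenitors. Any site that reproduces across donors should be retested with high-fidelity Cas9, checking that on-target indels, integration and viability hold up.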